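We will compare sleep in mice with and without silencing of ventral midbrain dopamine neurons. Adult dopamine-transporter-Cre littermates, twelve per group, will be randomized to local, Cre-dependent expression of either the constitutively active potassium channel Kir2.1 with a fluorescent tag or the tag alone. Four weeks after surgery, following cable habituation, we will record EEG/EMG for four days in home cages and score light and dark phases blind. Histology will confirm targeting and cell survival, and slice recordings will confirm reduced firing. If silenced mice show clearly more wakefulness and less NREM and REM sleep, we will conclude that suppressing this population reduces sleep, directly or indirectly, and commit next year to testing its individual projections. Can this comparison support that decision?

Constitutive Kir2.1 expression lasts for weeks, so the first concern is that neurons could die or circuits could adapt. Histology addresses survival, and slice recordings will test whether firing is reduced. Adaptation could hide an effect or make it differ from that of acute inhibition, but the decision rests on a clear positive result, and downstream adaptation falls within a claim of direct or indirect action. The Cre allele, surgery and tag expression are shared by randomized littermates, so they should not produce a group difference.

The scoring deserves closer thought. EEG/EMG criteria work in normal mice because slow waves and low muscle activity reliably accompany NREM sleep, whereas severe dopamine loss can produce immobility and a slower EEG during waking. That error would make silenced mice appear to sleep more, opposing the result of interest. Rigidity could raise muscle tone and obscure some REM sleep, but it would not remove NREM slow waves, so it is a poor explanation for a clear loss of both states.

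Silencing might also alter feeding, movement or temperature regulation and thereby keep mice awake. This would matter for a claim that these neurons form a dedicated sleep circuit. Here these are indirect routes that the conclusion allows, and testing individual projections is a reasonable way to begin separating them.

Finally, a transient response to the apparatus or a shift in sleep timing could resemble sleep loss in a short recording. Habituation and four full days in home cages, covering both phases, address those possibilities. Twelve mice per group gives about 80% power for a difference of 1.2 standard deviations, which suits a decision requiring a clear effect.

The comparison can support the stated conclusion and the commitment to projection studies, and it should proceed as planned.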